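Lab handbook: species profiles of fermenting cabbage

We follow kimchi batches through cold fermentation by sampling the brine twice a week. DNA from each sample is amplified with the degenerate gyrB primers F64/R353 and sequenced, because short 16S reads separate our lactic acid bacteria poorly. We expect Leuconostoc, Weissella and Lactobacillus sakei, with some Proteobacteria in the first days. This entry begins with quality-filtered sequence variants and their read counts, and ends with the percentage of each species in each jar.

Count each species' parE reads together with its gyrB reads. These primers also amplify parE, a paralogue of gyrB, in Firmicutes, and it supplies roughly 60–90% of Leuconostocaceae reads. Keeping only gyrB would cut Leuconostoc counts 2.5- to 10-fold, L. sakei counts about 1.4-fold and Proteobacteria counts not at all. A jar led by Leuconostoc could then appear to be led by L. sakei.

1. Extract both genes from several genomes per expected species, trim them to the amplicon, and label them by gene and species. Without parE references, many useful reads will be lost or mislabelled.
2. Assign variants against both genes at once, setting cutoffs from distances within and between reference species. Strains of one species can share only 94–95% gyrB identity, so 98% may be too strict.
3. Calculate abundance as (species gyrB reads + species parE reads) / (all gyrB and parE reads in the sample). Do not halve the sum, because yielding two products does not in practice double a species' share.
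4. Calculate parE / (gyrB + parE) for each species in each sample. It should be fairly steady, so swings well beyond 10–15 percentage points call for a check on low counts or misassignment.
5. Count lineages separately for each gene, because one strain can give a variant of both.
6. Check a mock community, and compare some brines with genus-level 16S or species-specific qPCR, since support for pooling is limited and may not carry over to cabbage. For qPCR, multiply proportions by total bacterial load, regress against qPCR estimates on log scales, and inspect residuals by species.

Report the percentages as semiquantitative. Leuconostoc can still read low and Lactococcus high. Whole genera can be missed, so run 16S alongside any unfamiliar ferment. Remeasure the shares if primers or PCR conditions change. Pooling is unnecessary where parE does not amplify.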